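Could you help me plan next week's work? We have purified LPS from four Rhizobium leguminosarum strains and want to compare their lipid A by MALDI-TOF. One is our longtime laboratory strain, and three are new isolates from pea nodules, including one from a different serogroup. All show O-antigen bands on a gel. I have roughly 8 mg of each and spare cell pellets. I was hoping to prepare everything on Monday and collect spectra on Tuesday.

Book Thursday instead, and first establish that each isolate actually releases its lipid A. Conditions that suit your laboratory strain may fail on a relative, and MALDI will scarcely show the uncleaved material. The evidence for such resistance is limited, and serogroup is only a hint, so check every isolate.

On Monday, heat small portions of all four in 1% acetic acid with 1% SDS at 100°C for an hour. Silver-stain a gel carrying matched treated and untreated samples and a 1:10 untreated dilution. Remaining O-antigen bands should be fainter than the dilution, indicating at least roughly 90% cleavage.

On Tuesday, give any resistant isolate a four-hour time course with both reagents at 2%, running hourly aliquots on a gel. Repeat at 4% if necessary.

On Wednesday, process each strain using its mildest successful treatment, and record it.

If you escalated, purify new LPS from your pellets, hydrolyze it in 1 M acetic acid at 100°C for 1.5 to 4 hours, and check that the spectra agree. Both methods could damage lipid A similarly, so also compare your laboratory strain under ordinary and stronger conditions.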